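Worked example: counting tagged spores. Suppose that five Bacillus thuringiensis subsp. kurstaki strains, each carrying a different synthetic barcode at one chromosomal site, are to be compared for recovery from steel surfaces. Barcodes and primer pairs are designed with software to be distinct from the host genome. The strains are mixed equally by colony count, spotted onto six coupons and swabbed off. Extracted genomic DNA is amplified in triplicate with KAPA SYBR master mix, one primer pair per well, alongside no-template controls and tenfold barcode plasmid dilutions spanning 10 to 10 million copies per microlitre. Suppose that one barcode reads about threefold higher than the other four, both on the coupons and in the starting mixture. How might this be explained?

The excess is already present in the starting mixture, so it arises before anything happens on steel. A threefold difference corresponds to about 1.6 PCR cycles and must come from the input material or its measurement.

One possibility is that this primer pair also amplifies other barcodes or the host genome. To triple the reading, unintended templates would have to contribute twice the true signal, equivalent to two other barcodes amplifying at full efficiency, or a shared genomic site amplifying at about 40% of the intended yield per copy. Sequences designed to be distinct should amplify many cycles late, if at all, and even a ten-cycle delay contributes only about 0.1% per template. Cross-priming is therefore a poor explanation.

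A stronger possibility is that equal colony counts did not supply equal numbers of genomes. A clump of spores gives one colony, while dead spores, spores that fail to germinate and DNA left from lysed mother cells give none. All can supply PCR template. Separately prepared spore stocks can plausibly differ threefold in this respect, and the difference would follow the mixture onto every coupon.

The standard could also be responsible. If one plasmid stock contained a third of its assigned concentration, every sample read against it would appear threefold high, despite a perfectly linear curve. This is possible, although it requires a sizeable error when all five stocks are quantified alike.

The likeliest explanation is that one spore preparation contains more amplifiable DNA per colony-forming unit, with calibration as the main alternative. Assaying each stock for its barcode and a shared single-copy chromosomal gene would separate them: extra genomes raise both readings per colony, whereas an assay bias raises only the barcode reading. Each coupon result should be divided by that barcode's value in the starting mixture. The threefold factor then cancels, indicating similar recovery of all five strains.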